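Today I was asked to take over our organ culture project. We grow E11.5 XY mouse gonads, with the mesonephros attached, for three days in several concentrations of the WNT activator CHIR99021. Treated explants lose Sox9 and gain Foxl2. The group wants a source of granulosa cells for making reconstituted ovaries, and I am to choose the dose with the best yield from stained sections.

I need to know what those Foxl2 cells are before ranking doses. When Znrf3 loss raises WNT signalling in XY embryos, supporting-like cells expand, become ovarian in expression and seem to spread outside the rete. Whether our drug does this is uncertain, but if so, I could select the dose that makes the most of the wrong cell, even after omitting the rete and interstitium.

To check, I will combine Pax8 with Foxl2, Sox9 and Nr5a1, sampling both ends, the middle and the mesonephric edge. Faint Pax8 has to count, as it is lowest in Foxl2-rich supporting-like cells, so my negative control will define the cutoff.

At each dose I will plot two percentages of gonadal somatic cells: all Foxl2-positive, Sox9-negative cells, and the subset also lacking Pax8. A widening gap would make the apparent yield doubtful.

That subset only gives me a shortlist, since the panel is unvalidated and no marker is decisive. I will confirm the favoured dose by single-cell RNA sequencing alongside matched XX and XY controls.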